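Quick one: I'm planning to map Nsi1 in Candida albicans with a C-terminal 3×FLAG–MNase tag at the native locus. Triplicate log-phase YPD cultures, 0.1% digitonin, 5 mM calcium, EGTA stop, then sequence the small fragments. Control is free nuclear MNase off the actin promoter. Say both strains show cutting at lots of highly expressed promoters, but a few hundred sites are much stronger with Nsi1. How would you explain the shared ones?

The shared sites are most likely accessibility background. Highly expressed promoters have wide nucleosome-depleted regions, so any MNase in the nucleus will cut there once calcium arrives, whether it is free or attached to Nsi1. Sequencing small fragments favours those regions further.

I did wonder whether constitutive MNase could damage DNA during growth and leave you mapping sick cells. However, the enzyme needs roughly millimolar calcium to work well, and free calcium inside the cell is around 100 nM, about ten thousand times lower. It stays essentially idle until you permeabilize and add calcium. A tag that badly disrupted Nsi1 binding is also a poor fit with hundreds of sites enriched over free enzyme, and it wouldn't explain the same promoters appearing in the control.

I'd call the few hundred sites that are reproducibly stronger across your triplicates the Nsi1 targets, using normalized enrichment over free MNase at matched digestion times. A shared promoter can still count if it clears that comparison, but comparable cutting in both strains gives no evidence of binding.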